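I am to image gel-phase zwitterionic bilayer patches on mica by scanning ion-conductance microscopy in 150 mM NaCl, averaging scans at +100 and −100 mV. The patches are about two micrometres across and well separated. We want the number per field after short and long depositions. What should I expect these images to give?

I am comparing unlike surfaces, and a reading with two inputs can mistake one for the other. Mice in pain probably shorten their strides to guard their paws, and so look weaker than they are.

My second input is charge. The pipette's standoff peaks near neutrality and falls for either sign, so averaging leaves these patches nearly 9 nm tall instead of 5. Subtracting the scans would reveal charge contrast, while thickness would need stacked steps, modelling or atomic force microscopy.

But I only need a count. Extra apparent height cannot create, hide or merge patches this large and far apart. I expect clear plateaus and a trustworthy tally at both deposition times, so I will level, average and count as usual.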